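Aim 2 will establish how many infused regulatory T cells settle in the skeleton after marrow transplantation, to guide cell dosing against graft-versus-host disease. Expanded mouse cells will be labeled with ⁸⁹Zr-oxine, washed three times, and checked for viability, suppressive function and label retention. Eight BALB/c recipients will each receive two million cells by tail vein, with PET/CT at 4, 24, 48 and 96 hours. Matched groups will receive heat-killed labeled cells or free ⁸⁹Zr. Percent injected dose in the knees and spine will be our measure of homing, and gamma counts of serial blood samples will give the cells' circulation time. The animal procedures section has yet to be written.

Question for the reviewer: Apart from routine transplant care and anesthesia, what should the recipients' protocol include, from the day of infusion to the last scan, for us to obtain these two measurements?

PET follows zirconium whether or not it is still inside a cell. Some infused cells will die over four days, and the ⁸⁹Zr they release binds avidly to bone mineral, particularly at sites such as the knees and spine. Skeletal signal could therefore keep climbing after homing has stopped, making the latest scans the most misleading and inflating the estimate used for dosing.

Three washes remove unincorporated label, and the retention assay checks leakage in culture, but neither prevents release after death in the animal. The control groups reveal the problem without supplying a valid subtraction. Free ⁸⁹Zr arrives as a bolus, and heat-killed cells are cleared on a different schedule from live ones. Nor can mouse PET reliably separate marrow from the surrounding mineral.

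Deferoxamine can capture released zirconium and send it into the urine, while being unlikely to strip much from intact cells. Its timing matters more than its peak dose. It clears quickly, whereas release continues throughout the study, and it should recover little label once that is fixed in bone. A single injection, or one before each scan, would leave long gaps. Once there is enough to capture the trace amount of zirconium, more offers little benefit and increases the risk of iron depletion impairing the T cells and recovering marrow. A modest, continuous exposure is therefore preferable.

The blood measurement has a related weakness, because whole-blood counts include released label in plasma. Much of the cell clearance is also likely to occur before the first scan, so sampling only at imaging times would miss it.

I would give all groups continuous deferoxamine through a primed subcutaneous osmotic pump, running from just before infusion through the 96-hour scan. Collect small blood samples at about 5 and 30 minutes, at 2 hours and at each scan, staggered among mice to respect volume limits, and count cell pellets separately from plasma. As one precaution, pilot the pump with free ⁸⁹Zr to find the lowest dose that suppresses bone uptake. As another, count flushed marrow and emptied bone separately after the last scan. I am confident that chelation will reduce the bias, though less sure that it will eliminate uptake from cells dying within the marrow itself.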